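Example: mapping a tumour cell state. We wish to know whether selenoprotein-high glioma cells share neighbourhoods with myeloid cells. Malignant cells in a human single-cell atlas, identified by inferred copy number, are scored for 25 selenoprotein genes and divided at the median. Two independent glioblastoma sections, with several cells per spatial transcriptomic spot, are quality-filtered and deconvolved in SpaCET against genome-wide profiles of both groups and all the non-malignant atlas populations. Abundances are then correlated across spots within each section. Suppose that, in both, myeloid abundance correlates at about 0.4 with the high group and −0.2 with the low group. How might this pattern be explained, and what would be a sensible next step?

Deconvolution could create this pattern if myeloid RNA were partly assigned to the high group, since some selenoprotein genes, including SELENOP and GPX1, are abundant in macrophages. However, the 25 genes only define the groups. The fit draws on genome-wide profiles and includes myeloid references, so many lineage markers separate macrophages from glioma cells. Enough leakage to produce a correlation of 0.4 is unlikely. The two malignant groups are more easily confused with each other, which would usually blur their contrast.

Preparation of the atlas could also contribute. Dissociation releases ambient RNA, and droplets sometimes capture a tumour cell with a macrophage, potentially adding myeloid transcripts to the high reference. Copy-number selection excludes ordinary myeloid cells, though not every doublet. Contamination would need to be substantial and concentrated in the high group to compete with a proper myeloid reference. Nothing given suggests that, and inspecting C1QA, TYROBP and PTPRC in both profiles would reveal it.

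Finally, spot fractions sum to one, so more myeloid signal leaves less room for tumour. That could readily produce the weak −0.2, which should not be read as active avoidance. It would not by itself explain the positive correlation with the high group.

The likeliest reading is that selenoprotein-high malignant cells preferentially share neighbourhoods with myeloid cells in these two sections. They might recruit or retain myeloid cells, myeloid cytokines and oxidants might induce the selenoprotein state, or both might favour a perinecrotic or perivascular niche. The correlations cannot distinguish these explanations. A sensible next step is multiplex RNA imaging or immunofluorescence in further tumours, measuring distances between myeloid cells and individually identified high and low malignant cells within comparable anatomical regions. If proximity holds, co-culture and migration assays with selenoprotein perturbation can test its direction.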